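With default settings, Sniffles can call one large deletion correctly while missing a larger one on the other allele, so a compound heterozygote looks like a carrier. Large copy gains also go uncalled, even though they show in read depth. This happens with Sniffles 2.2 on Nanopore data at human PRKN (a deletion of about 250 kb) and SNCA (gains of about 0.3 to 2 Mb). Be alert whenever you genotype large variants from long reads, especially if a recessive gene shows only one variant or an expected gain is absent.

The deletion is in the reads, but Sniffles' coverage filter for long events discards it. Why a particular deletion trips the filter is unknown. A deletion of about 100 kb can be called with the defaults, but do not treat that size as a safe cutoff.

Run Sniffles twice on the same alignment, once with the defaults and once with `--long-del-coverage 1.5 --long-dup-coverage 1.1`. The relaxed run recovers the lost deletion. Its false-positive rate is uncertain, so confirm new calls against depth and reads that cross the junction.

This rescue does not extend to the gains. Neither the relaxed settings nor realignment with NGMLR recovers them, and overlapping calls can be far too large. A limitation of the caller is the likely explanation, although the junctions could instead lie in repeats that the reads cannot span. Use optical genome mapping, which finds these gains. It also finds both deletions and shows that they lie on opposite alleles, whereas the dosage assay MLPA cannot tell which allele carries each.

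Whatever the caller reports, look at the alignment in a viewer such as IGV. The missed deletion and gains are all visible there when you know where to look, though inspection is not established as a blind screen. As a check, plot depth across the gene and its flanks, where ratios near 0.5, 1.5 and 2 times the diploid baseline correspond to a heterozygous deletion, duplication and triplication. Compare both call sets with the plot, and confirm any shift that lacks a call with matching boundaries by MLPA or optical mapping.

Other genes, callers and versions may behave differently, so do not assume that they are safe or that the same settings will rescue them. Put a sample with a known large variant through your pipeline first.

If you have only default calls showing one deletion or no gain, leave the genotype undetermined. Report it once you have run the relaxed settings and accounted for every clear depth shift across the gene.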